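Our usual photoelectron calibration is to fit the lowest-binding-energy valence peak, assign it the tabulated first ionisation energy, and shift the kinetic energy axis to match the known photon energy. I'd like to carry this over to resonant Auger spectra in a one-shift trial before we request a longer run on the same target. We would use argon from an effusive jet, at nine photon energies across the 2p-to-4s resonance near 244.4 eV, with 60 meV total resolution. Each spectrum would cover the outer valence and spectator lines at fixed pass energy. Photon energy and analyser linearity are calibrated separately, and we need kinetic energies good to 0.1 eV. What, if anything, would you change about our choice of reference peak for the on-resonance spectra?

The reference is the argon 3p3/2 line, with a binding energy of 15.760 eV and a kinetic energy near 228.6 eV. Its 3p1/2 partner lies 0.177 eV away, about three resolution widths, so the two can be distinguished.

On resonance, the photons also populate these states through participator decay. This can change their intensities and ratio, which would move the centroid of an unresolved doublet. It cannot change the final-state energies, however, and an atom has no vibrational envelope to redistribute. An effusive jet should also produce no appreciable clusters to add a peak at lower binding energy.

The resonance can still weight one side of the photon bandwidth. Even if all 60 meV came from the photons, the standard deviation would be about 25 meV. With a natural width near 120 meV, the largest shift for a Lorentzian profile is roughly twice the variance divided by that width, or 10 meV. This is well within the 100 meV tolerance.

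The monochromator may also pass second-order light near 488.8 eV. This would eject 2p electrons at about 238 and 240 eV, imitating peaks of lower binding energy, but they would be at least 9 eV from the recognisable 3p doublet. The 3s line, near 215 eV, and the spectator lines below it are also well clear.

Increased ion production on resonance could alter the local potential, and the gas could alter surface potentials. Both would shift reference and spectator electrons essentially together, so a reference within each spectrum corrects for them. Transferring that correction across roughly 20 eV depends on analyser linearity, which is calibrated separately, as is the photon energy.

No change of reference is needed. The 3p3/2 peak, assigned 15.760 eV, should be used at all nine photon energies as planned.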